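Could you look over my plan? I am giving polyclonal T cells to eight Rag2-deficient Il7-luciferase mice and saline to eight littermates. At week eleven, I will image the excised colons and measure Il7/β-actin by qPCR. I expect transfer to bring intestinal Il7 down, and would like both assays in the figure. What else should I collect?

Collect sections, because you should expect less light but modestly higher Il7/β-actin. Surplus IL-7 expands the epithelium that makes it, and T cells reverse this by consuming the cytokine. That loss dims the colon but largely cancels in qPCR, where target and reference disappear together. Consumption also appears to relieve IL-7 receptor-dependent repression of Il7.

1. Measure crypt height, producers per crypt and the Ki67-positive fraction at week eleven.
2. Divide the fold change in light by the fold change in producer number. The result should move with qPCR.
3. Add Rag-deficient hosts lacking the IL-7 receptor. They should lack hyperplasia, start with higher Il7 mRNA and remain unchanged after transfer.
4. Transfer receptor-deficient T cells, verifying engraftment. Hyperplasia should persist. Mice carrying only naive T cells of irrelevant specificity should resemble your reconstituted group.
5. Score colitis, because leukocyte RNA can mask the rise.

Other laboratories have had mixed results, so confirm the directions and effect sizes in your colony.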